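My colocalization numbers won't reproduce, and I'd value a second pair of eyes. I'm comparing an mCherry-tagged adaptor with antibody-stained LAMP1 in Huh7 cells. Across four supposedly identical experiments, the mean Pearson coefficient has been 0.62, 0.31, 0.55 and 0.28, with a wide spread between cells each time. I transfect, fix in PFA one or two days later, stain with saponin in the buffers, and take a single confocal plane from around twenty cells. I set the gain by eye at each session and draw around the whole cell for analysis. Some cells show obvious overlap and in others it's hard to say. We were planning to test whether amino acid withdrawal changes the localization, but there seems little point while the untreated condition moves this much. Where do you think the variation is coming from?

My best bet is adaptor expression level. Excess protein saturates its lysosomal binding sites and fills the cytosol, lowering Pearson, and fixing on different days would shift whole experiments. Check whether your two low runs share a fixation day.

- Fix at one time, say 24 hours, use less DNA, and select cells within a preset low brightness range. This also limits lysosomal accumulation of mCherry, which can mimic recruitment.
- Lock the laser power, gain, pinhole and pixel size. Pearson tolerates simple intensity scaling, but saturation and noise distort it.
- Standardize confluence and give fresh medium two hours before fixing, because your untreated cells may already differ in nutrient status.
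- Take short stacks and exclude the nucleus. Single planes sample lysosomes unevenly, and shared dark areas inflate the correlation.
- If LAMP1 brightness varies, use fresh 0.1% saponin throughout staining.

The quickest test is to image about fifty cells each at 24 and 48 hours with identical settings, then plot Pearson against mCherry intensity. A downward trend points to expression. If the spread persists, move to a stable line with low expression.

If cytosolic haze still obscures the overlap, try 40 µg/ml digitonin for 5 minutes on ice, then wash out the soluble adaptor before fixation traps it. This doesn't work everywhere and can strip weakly bound protein, so check against an unextracted coverslip that adaptor puncta and LAMP1 morphology survive.

For the starvation experiment, I'd measure mCherry inside a LAMP1 mask relative to nearby cytosol in unextracted cells, since lysosome clustering alone can change Pearson. Pair fed and starved coverslips from each transfection, and treat each experiment as one replicate.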